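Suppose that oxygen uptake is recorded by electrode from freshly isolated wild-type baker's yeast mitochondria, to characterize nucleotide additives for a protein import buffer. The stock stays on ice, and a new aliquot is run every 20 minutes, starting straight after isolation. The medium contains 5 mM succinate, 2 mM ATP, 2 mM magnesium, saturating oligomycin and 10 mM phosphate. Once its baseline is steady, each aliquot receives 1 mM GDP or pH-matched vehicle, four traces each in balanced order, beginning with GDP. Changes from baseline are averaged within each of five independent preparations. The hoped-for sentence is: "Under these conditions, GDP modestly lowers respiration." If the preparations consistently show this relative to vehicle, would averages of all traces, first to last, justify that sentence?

The proposed sentence claims a modest effect in one defined medium and names no mechanism, so the issue is whether anything other than adding GDP could produce a consistent difference from vehicle.

Aging of the stock is the first candidate. Eight runs span more than two hours, during which leak and respiratory capacity may change. However, each trace has its own steady baseline, and balanced order spreads both treatments across that period. GDP does take the freshest aliquot, which might respond more strongly than later ones. That would make the mean an average over storage times, but the response would still be a fall from a steady rate upon adding GDP. The sentence does not claim a constant effect, and there is no basis for discarding early or late traces.

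Dilution, pH, electrode drift and declining oxygen during a run are shared with the matched vehicle. GDP, or ADP formed from it by phosphate exchange with ATP, might otherwise alter respiration through ATP synthesis, but saturating oligomycin closes that route.

The medium also deserves thought. ATP can open a leak pathway in yeast mitochondria, while phosphate opposes it, so the leak available for GDP to affect depends on this recipe. GDP will also bind some magnesium, which is already largely complexed by the equimolar ATP. Either could shape the response and would complicate a claim about a specific GDP target or an uncoupling protein. For someone characterizing a buffer additive, though, both are part of what adding 1 mM GDP does, and "under these conditions" covers them.

Finally, averaging within preparations correctly leaves five independent comparisons, and consistency across them is appropriate evidence for a small effect.

If the preparations consistently show the decrease relative to vehicle, averages of all traces, first to last, would justify the sentence as written. The experiment should proceed as planned.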